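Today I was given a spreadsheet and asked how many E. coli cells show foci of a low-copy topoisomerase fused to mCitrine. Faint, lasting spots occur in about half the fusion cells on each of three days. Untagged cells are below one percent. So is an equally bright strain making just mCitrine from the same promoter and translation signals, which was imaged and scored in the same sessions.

I can report the fusion's percentage as it stands, with its spread over the three days and the controls beside it. Faint spots mislead when free fluorescent protein also forms them, since untagged cells miss that background. Whether it does varies between labs and needs a local check, but my spreadsheet already contains one: matched mCitrine gives essentially none. There is nothing meaningful to subtract. I will write that about half the cells have detectable topoisomerase-dependent foci, which answers the question I was asked.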